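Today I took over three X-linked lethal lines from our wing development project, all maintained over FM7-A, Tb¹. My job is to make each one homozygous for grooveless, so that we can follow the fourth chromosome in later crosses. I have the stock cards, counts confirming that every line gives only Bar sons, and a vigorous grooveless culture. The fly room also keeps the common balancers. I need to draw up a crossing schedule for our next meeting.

My first instinct is to cross in grooveless and pick homozygotes, but I should write out the final male. FM7-A is really an X;4 translocation. Bar and Tubby are on Ts(1), while the rDNA and vital X-tip genes ride on an unmarked fourth, Ts(4). A Ts(1)/Y male with two grooveless fourths has no X tip and dies. These lines have no other males to breed from. I could find grooveless females, think I was nearly finished, and wait forever for the expected quarter of their brothers.

The balancer therefore has to go first. This is my schedule.

1. I will prepare helper males by crossing females carrying fluorescent FM7c to grooveless males, backcrossing the Bar daughters to grooveless males, and keeping the Bar, grooveless sons.

2. I will mate virgins from each lethal line, choosing Bar heterozygotes, to those helpers. The fluorescent, non-Tubby daughters will be lethal/FM7c with one grooveless fourth. Their other fourth could still be Ts(4), which I cannot see.

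3. I will cross those daughters to helpers again and select grooveless virgins with heterozygous Bar eyes, along with grooveless FM7c brothers. Having both fourths marked excludes Ts(4).

4. I will found the stocks from these flies and confirm that all offspring are grooveless and that non-Bar sons remain absent.

The translocation is established for the publicly distributed strain, and I can check our copy alongside this work. I will cross balancer females to grooveless males, then backcross the balancer daughters. An intact balancer should give about half grooveless flies among its Bar sons. The translocation should give essentially none, although grooveless Bar daughters will appear.

If the group insists on keeping Tubby, I can instead supply the X tip with the free duplication Dp(1;f)1187, which rescues the missing males. I would then measure yields in a small cross, scoring each sex separately, before promising any numbers.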